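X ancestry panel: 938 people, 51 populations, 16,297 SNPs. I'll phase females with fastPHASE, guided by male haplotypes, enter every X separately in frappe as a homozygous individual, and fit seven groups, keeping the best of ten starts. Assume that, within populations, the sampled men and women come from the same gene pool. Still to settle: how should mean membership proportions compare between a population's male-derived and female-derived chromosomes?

The starting point is that a man's X and either of a woman's two Xs are, by assumption, draws from the same pool. Any systematic difference must therefore come from processing, so each step needs checking for unequal effects.

Phasing is the obvious asymmetry. Male haplotypes are observed directly, whereas female haplotypes are inferred and will contain switch errors. However, frappe uses allele frequencies at individual SNPs and ignores linkage. A switch moves alleles between a woman's two chromosomes without changing her total allele counts. It can make two chromosomes of different ancestry look more alike, but what one gains the other approximately loses. The cancellation is imperfect because estimates are bounded at zero and one, yet a substantial shift in the mean would require errors that consistently favour one ancestry. Guidance from males of the same gene pool gives little reason for that. Imputation of missing calls could pull estimates towards common haplotypes, but only slightly at ordinary missingness rates.

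Homozygous coding also does something besides making the file readable, since it counts every allele twice. This doubles the log likelihood without moving its maximum, so it would overstate likelihood-based precision while leaving the membership estimates unchanged. It also applies equally to both kinds of chromosome. Women contribute two entries each and so carry more weight in defining the clusters, but all entries are scored against the same seven clusters in the same retained run.

Mean membership proportions should therefore be approximately equal for male-derived and female-derived chromosomes within each population. With only about 18 people per population on average, noticeable chance differences will occur, especially in admixed groups, but there should be no consistent direction. Female-derived chromosomes may show somewhat less spread because phasing errors blend each pair.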